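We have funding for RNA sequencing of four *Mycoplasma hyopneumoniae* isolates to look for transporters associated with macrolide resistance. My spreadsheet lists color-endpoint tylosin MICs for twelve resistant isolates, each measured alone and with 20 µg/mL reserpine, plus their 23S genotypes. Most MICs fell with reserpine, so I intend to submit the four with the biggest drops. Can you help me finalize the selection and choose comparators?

Rebuild the ranking before paying for libraries. At 20 µg/mL, reserpine suppresses *M. hyopneumoniae* growth, so your drops may mix pump inhibition with delayed acidification. The size of that error is unknown, and you cannot subtract it.

1. Repeat the paired MICs at 5 µg/mL, including reserpine-only and solvent-only controls for all twelve. Strong responders can still fall by two orders of magnitude.
2. Check tolerance alongside, since it is poorly established beyond one laboratory lineage. Grow about 10⁶ CFU/mL without tylosin in solvent-matched 0, 5, 10 and 20 µg/mL reserpine. Reject any dose that delays the color change, and go below 5 if necessary. Confirm unchanged growth by plating on drug-free agar every 24 hours to 96 hours.
3. At a tolerated dose, calculate MIC alone divided by MIC with reserpine. Shortlist reproducible ratios of at least four, favoring isolates without domain V mutations.
4. Sequence two strong responders, a susceptible strain and, if available, a target mutant with no shift, all with biological replicates.

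Treat elevated ABC or MATE transcripts as candidates only, because expression evidence is correlative.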